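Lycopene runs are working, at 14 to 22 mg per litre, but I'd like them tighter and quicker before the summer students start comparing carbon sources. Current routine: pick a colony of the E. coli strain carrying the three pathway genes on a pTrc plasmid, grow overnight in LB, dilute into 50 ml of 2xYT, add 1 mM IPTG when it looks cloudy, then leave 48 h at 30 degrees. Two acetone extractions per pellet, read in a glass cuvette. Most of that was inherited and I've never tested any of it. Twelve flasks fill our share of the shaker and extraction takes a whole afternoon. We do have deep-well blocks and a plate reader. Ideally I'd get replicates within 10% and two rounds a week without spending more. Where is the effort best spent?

Standardise induction first, since "cloudy" is probably your biggest variable, then scale down.

- Start from one glycerol stock, inoculate at OD600 0.05 and induce at 0.5.
- Compare 0, 0.05, 0.1 and 1 mM IPTG at 24 and 48 h, in triplicate. pTrc leaks, so less often yields more, and 24 h would allow two rounds weekly.
- Use 2 ml per well in 24-well blocks, or 0.5 ml in 96-well blocks, shaken fast under breathable seals. Keep three flasks to check aeration isn't limiting.
- Resuspend pellets in a little water, then extract once in capped tubes with 1 ml acetone (55 degrees, 15 minutes, dark). White pellets need no second extraction.
- Read promptly at 474 nm, reporting per litre and per OD. Acetone attacks polystyrene, so keep the cuvette.

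Extract one culture in triplicate first to see how much scatter is analytical.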